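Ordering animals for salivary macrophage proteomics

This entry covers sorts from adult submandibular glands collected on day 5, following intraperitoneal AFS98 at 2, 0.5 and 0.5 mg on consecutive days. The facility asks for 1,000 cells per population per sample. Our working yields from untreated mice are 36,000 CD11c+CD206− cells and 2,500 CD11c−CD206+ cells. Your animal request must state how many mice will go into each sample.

1. Confirm that the baselines match your animals' age, because the balance of subsets changes after birth.
2. Provisionally allow only 5–20% of each population to remain. Both can fall markedly on this schedule, though not necessarily equally. CD206+ sparing varies between labs, and nobody has established why.
3. Multiply baseline by retention to get treated yield. Divide the cell requirement, times a safety factor, by that yield and round up. Request the larger result, since both tubes must be filled. At 10% retention and a factor of two, CD206+ cells need 2,000 ÷ 250, or eight mice.
4. Pilot this regimen against isotype in a few mice before finalizing the request. Recalculate from each subset's treated-to-control ratio of cells per gland, because either could prove limiting. Total counts conceal the minority, and percentages shift as the majority disappears.
5. Stain sections for IBA1 with CD206, because cells that resist extraction can look depleted. Record a subset as spared only if imaging supports the counts.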